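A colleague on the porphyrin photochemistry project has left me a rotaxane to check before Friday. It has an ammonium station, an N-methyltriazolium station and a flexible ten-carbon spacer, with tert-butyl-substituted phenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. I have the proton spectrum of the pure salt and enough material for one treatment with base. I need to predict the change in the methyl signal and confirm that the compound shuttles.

My most important step is to check what the crown carries before choosing reference shifts. A flexibly tethered porphyrin would make me predict a downfield methyl change, probably because it folds against the empty triazolium in the dication and is displaced by shuttling. This crown is unsubstituted, and the molecule contains no porphyrin. However much the spacer bends, there is no porphyrin shielding to lose.

I can therefore borrow values from ordinary shuttles. I predict that N–CH₃ will move upfield as the crown's aromatic rings come close enough to shield it.

I will add base and record the spectrum at the same temperature in the same solvent. Alongside the methyl change, I expect the triazolium proton to go downfield by around 1.5 ppm and the methylene beside it by around 0.7 ppm. The methylenes next to the ammonium should go upfield by around 1.2 ppm.

If that pattern appears and acid restores the original spectrum, I will report normal shuttling. I need no extra analogue or conformer calculations for this job.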